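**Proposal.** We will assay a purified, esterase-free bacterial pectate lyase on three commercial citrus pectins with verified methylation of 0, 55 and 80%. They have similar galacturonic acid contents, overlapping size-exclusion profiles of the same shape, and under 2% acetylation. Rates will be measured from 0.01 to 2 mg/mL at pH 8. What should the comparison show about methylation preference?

**Review.** Many readers would fear that a contaminating enzyme will strip the methyl groups, but your preparation contains no esterase.

You are attributing differences between separate products to one property, which fails if another property also varies and feeds the measurement. In calcium imaging, for instance, animals with fewer recorded neurons can falsely appear to propagate activity less strongly. For lyases the usual suspect is chain length, since a fragmented pectin may react faster and imitate a methylation preference. But this needs a size difference, and your profiles match.

You can therefore read the curves as a comparison of methylation. I can't predict which pectin will win, though Km will probably vary more than Vmax, giving the largest rate ratios at low concentration. Go ahead without size adjustment, fit the Michaelis–Menten equation, and compare Km and Vmax/Km.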